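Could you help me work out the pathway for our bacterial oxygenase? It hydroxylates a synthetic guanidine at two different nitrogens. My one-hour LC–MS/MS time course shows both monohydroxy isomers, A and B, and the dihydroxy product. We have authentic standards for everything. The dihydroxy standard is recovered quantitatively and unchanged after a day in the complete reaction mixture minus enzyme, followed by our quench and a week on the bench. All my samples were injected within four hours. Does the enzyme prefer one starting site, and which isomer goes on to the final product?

You can treat both isomers as enzymatic products and use ordinary branching kinetics.

That reading becomes unsafe when a doubly hydroxylated product reverts on its own, as Nδ,Nω-dihydroxyarginine can. An apparent intermediate may then come from the final product, and one has to age and reanalyze quenched samples before assigning an order. Your dihydroxy compound survives both assay and handling conditions for far longer than your experiment lasts, so that extra work is unnecessary. I would proceed as follows.

1. Calibrate the substrate and all three products in quenched reaction mixture, using an internal standard. Isomers can give different signals at equal concentration. Confirm that retention times or diagnostic fragments distinguish A from B.

2. Collect closely spaced early points in replicate, keeping substrate conversion below about ten percent and the dihydroxy product minimal. Include your usual blank without enzyme.

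3. Fit the initial formation rates, vA and vB. The fraction of first hydroxylations giving A is vA/(vA + vB). Give this measurement the most care, because it answers your selectivity question. Later concentrations reflect consumption as well as formation, so an isomer can be abundant simply because it is used slowly.

4. Supply A and B separately as substrates over a range of concentrations. Measure initial rates of dihydroxy formation and compare kcat/Km for the two. This tells you which is more efficiently oxidized again, and whether either is a dead end.

5. Check that substrate and products add up to the starting amount throughout the hour. Then fit the full time course to a model with two branches, substrate → A → dihydroxy product and substrate → B → dihydroxy product, allowing the substrates to compete for enzyme.

Draw solid arrows from the substrate to both isomers, labeled with their fractions. Add an onward arrow from each isomer that the enzyme converts.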